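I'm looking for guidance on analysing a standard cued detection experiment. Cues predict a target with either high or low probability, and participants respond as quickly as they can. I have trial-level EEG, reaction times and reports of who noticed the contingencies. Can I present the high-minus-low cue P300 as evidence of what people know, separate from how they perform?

That claim needs two further contrasts. Even among people who know the contingencies, the enhancement appears to depend on using the cue on a given trial, so an overall average can understate their knowledge.

Take parieto-occipital amplitude around 300–600 ms after the cue, before target onset, on trials with correct detections. Split the data by awareness and by early or late phase.

Start by equating reaction time. Give every low-probability trial an unused high-probability partner from the same participant, choosing the nearest in time within the tolerance. Average high minus low amplitude for tolerances of 5, 10 and 15 ms. Then keep only high-probability trials and average the amplitude difference between the fastest and slowest thirds.

When equating speed erases the effect and varying speed restores it, call it proactive cue use and let the reports establish knowledge. An effect that withstands each tolerance suggests additional cue sensitivity.

Inspect pair counts and participant-level uncertainty, because sparse matches can hide a small effect. The literature is divided, so confirm the pattern in your own sample.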